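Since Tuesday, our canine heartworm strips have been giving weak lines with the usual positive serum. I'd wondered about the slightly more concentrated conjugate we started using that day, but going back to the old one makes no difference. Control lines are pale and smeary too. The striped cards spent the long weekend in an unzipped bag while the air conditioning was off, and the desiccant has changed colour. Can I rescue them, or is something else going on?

Humidity damage to the cards is much the likeliest cause. The open bag, spent desiccant and two poor lines all fit, and your swap largely clears the conjugate. Warm, damp storage can degrade the striped antibodies, let them spread and change how the membrane wets.

It's worth one rescue attempt. Dry a card at 37°C for two to four hours, then seal it overnight with fresh desiccant. Run it beside an untreated strip and one from a properly sealed or freshly striped card, using the same conjugate, buffer and serum. Drying may restore flow, but it won't repair damaged antibody or sharpen lines that have spread, so I'd start striping replacements now.

If the good card works, you've confirmed storage as the cause. If it also looks poor, make fresh running buffer and replace any pads that shared the exposure, especially dried conjugate pads, which release badly once damp. A fresh serum aliquot is the last check, though lost antigen wouldn't explain the control line.

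Even if the dried cards look better, keep them for practice or rough development work, since their shelf life is now unknown and they could miss lightly infected dogs. Retest any real samples that read negative since Tuesday. Heat-seal the next batch in small foil pouches with desiccant and a humidity indicator, so one open bag can't cost you the lot.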